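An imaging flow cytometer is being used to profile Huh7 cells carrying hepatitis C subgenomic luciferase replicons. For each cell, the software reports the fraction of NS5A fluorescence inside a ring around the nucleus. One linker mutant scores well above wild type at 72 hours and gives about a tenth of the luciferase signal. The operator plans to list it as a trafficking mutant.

**Does measuring thousands of cells justify the label?**

No. Large numbers improve precision, but the samples still differ in replication as well as genotype. Weak replication might itself raise the ring score, for instance by leaving peripheral puncta too dim to detect.

**What belongs in the next run?**

Add two equally impaired domain II mutants alongside wild type, the linker mutant and a polymerase-dead sample for setting the positive gate. Verify the match using the 72-hour to four-hour luciferase ratio, relative to wild type, and confirm comparable NS5A levels. Apply identical masks across independent runs. Normal control scores mean low replication alone cannot explain the mutant's score. Similarly raised scores leave specificity unproven.

**Would an NS3-5B expression plasmid be a shortcut?**

It provides supporting evidence only. Some NS5A mutants cluster under T7 expression but not in replicons, and a normal plasmid score does not predict normal localization during replication. Follow up either result in replicating cells. Experience across laboratories is mixed, so check your conclusion by confocal microscopy of the same panel.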